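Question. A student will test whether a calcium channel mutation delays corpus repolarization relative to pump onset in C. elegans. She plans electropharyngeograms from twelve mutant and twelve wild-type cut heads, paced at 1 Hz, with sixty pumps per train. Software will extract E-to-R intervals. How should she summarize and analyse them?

Model answer. Her interval ends before the pump does, which misleads when the change of interest falls in the omitted stretch. E-to-R can miss prolonged terminal bulb contraction, as with nemadipine-A in paced wild types. Reports are mixed, so claims about whole pumps should be checked against the later r spike or grinder video.

Her question, however, concerns corpus repolarization, which is exactly what R marks. Nothing she wants to time is omitted, and the standard interval is appropriate.

She should discard each train's first five pumps, average E-to-R within each animal, and compare the twelve values per genotype with a two-sided test, reporting the result as corpus timing.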